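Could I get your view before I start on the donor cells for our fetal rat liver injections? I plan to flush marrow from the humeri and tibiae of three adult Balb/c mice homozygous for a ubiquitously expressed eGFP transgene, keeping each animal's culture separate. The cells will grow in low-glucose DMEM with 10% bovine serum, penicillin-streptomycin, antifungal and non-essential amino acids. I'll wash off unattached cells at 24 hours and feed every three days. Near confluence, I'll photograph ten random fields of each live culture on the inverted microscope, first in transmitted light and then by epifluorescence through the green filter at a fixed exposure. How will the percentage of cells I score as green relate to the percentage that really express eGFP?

My first thought is whether anything besides eGFP could make a cell look green. Flavins and lysosomal pigments fluoresce through this filter, especially in the macrophages and large, ageing cells that persist in adherent mouse marrow cultures. To inflate the score, though, there would have to be a sizeable population that lacks eGFP yet glows comparably. With homozygous donors and a ubiquitous transgene, few cells should be negative in the first place. Autofluorescence is also usually much fainter and more granular than eGFP, which fills the cytoplasm and nucleus, so I doubt it would shift the count appreciably.

I also wonder about error in the other direction. Riboflavin and serum in the medium give a diffuse glow that reduces contrast without outlining individual cells. Marrow stromal cells spread very thinly, so a weak expresser could fade into that background. However, the thicker region around the nucleus should remain visible with two copies of a typical strong reporter. I would expect to lose only the dimmest cells. Any cells that have silenced the transgene would lower the true and scored percentages together, so they would not create a mismatch.

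I therefore expect the percentage you score as green to track the true percentage closely, with both probably high and any discrepancy most likely a slight undercount. I would go ahead, identifying cells in the transmitted-light image and then checking each for diffuse fluorescence over its nuclear region. If the background looks hazy, swapping into warm, clear buffered saline for the photographs will help. A non-transgenic culture, if one is handy, would set the threshold at your fixed exposure, but I would not expect it to change the result much.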